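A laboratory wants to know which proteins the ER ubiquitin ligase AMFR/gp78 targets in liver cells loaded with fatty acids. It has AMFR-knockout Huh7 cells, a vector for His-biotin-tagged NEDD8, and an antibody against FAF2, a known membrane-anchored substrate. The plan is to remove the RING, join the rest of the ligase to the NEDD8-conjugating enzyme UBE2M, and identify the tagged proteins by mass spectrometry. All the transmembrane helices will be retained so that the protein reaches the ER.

This kind of fusion, called a NEDDylator, should be built as a truncation panel and chosen by measured NEDD8 transfer. AMFR lacking only its RING can give a fusion that is expressed yet nearly inactive. Short cytosolic fragments containing its ubiquitin-binding CUE domain can label even membrane-anchored FAF2. Compact fusions may give UBE2M better access to substrates or its E1, although the cause is unproven.

1. Build three RING-free UBE2M fusions in parallel: CUE alone, CUE through the E2-binding G2BR region, and the full RING deletion. If you can make only one, choose CUE through G2BR.
2. Express each with tagged NEDD8 in the knockout cells, using unfused AMFR as the baseline.
3. Blot for each fusion to confirm expression.
4. Measure activity in two ways. Blot lysates for total NEDD8 conjugates, then purify the tagged proteins under denaturing conditions and blot for modified FAF2. Advance only constructs that exceed the baseline in both tests, however physiological the others look. This decision matters most, because purification cannot recover proteins that were never tagged.
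5. Screen two active constructs if possible, using nickel purification, then streptavidin purification, then mass spectrometry. Fragment boundaries can change the number of hits severalfold, and a longer list is not necessarily more specific.
6. Look for known partners such as FAF2 and BAG6. Include unfused UBE2M and a binding-defective fragment as controls, since CUE could also capture proteins ubiquitinated by other ligases.
7. Validate candidates with intact AMFR by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing AMFR levels.

The evidence for this construct ranking is qualitative and limited to one ligase and one benchmark substrate. The false-positive rate is unknown, and soluble fragments may miss substrates recognized within the bilayer. Run the pilot in your own cells before scaling up.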